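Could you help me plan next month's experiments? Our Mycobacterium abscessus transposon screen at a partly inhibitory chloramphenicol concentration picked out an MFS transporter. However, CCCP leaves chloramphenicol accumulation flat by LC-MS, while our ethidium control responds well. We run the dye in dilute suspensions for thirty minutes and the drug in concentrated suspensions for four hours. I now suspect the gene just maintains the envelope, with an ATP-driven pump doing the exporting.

Your MFS protein could still be the pump. Dense cells and long exposure might weaken CCCP, or the substrates might depend differently on the gradient. Nobody knows how often this hides efflux. Match the assays, and record any remaining null as "no detectable CCCP effect."

1. Silence the gene by inducible CRISPRi for 18–24 hours and confirm sensitization. Run non-targeting and non-hit MFS guides alongside.
2. Split the cultures, fixing one portion for an hour in paraformaldehyde (4% for LC-MS, 2% for ethidium).
3. Confirm that CCCP boosts ethidium only in live samples, and that a known wall defect boosts it in both.
4. After four hours with 20 µM chloramphenicol and two cold washes, divide pellet signal by the product of starting medium signal and optical density. Correct both signals with an internal standard.
5. Compare depleted/undepleted ratios across biological replicates. Your envelope explanation predicts elevated ratios in live and fixed portions, though efflux could coexist. Pumping alone predicts only a live increase, with calcein AM accumulation unchanged.
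6. Add back the guide-resistant gene with any operon partner. Reversal by active protein, but not by a similarly expressed inactive mutant, supports efflux.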